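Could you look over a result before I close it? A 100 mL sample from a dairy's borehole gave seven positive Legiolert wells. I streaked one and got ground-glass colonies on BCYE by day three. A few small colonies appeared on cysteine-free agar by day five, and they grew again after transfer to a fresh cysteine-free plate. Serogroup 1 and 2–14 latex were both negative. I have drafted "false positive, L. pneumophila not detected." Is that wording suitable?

Change it to "presumptive L. pneumophila, identification pending." Some environmental L. pneumophila grow sparsely without cysteine, even on subculture, and also miss both latex reagents, so your two tests can wrongly reject the same isolate.

Run mip qPCR on the well fluid, or duplicate MALDI-MS on a colony, requiring at least one score above 2.00. Report it as confirmed if either identifies L. pneumophila, noting the atypical results. Otherwise, test the other six wells before calling a false positive. If neither method is available, leave the result presumptive.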